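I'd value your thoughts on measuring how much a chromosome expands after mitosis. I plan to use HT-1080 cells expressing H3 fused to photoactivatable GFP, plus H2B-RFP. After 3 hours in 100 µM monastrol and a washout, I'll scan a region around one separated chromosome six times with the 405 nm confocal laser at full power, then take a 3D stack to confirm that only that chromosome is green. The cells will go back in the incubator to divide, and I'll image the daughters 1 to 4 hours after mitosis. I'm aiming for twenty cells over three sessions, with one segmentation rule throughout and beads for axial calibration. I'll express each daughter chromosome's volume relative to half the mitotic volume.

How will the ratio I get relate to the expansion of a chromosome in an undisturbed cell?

Your ratio should estimate normal expansion, since each daughter inherits one labelled chromatid and halving the mitotic volume gives the right starting value.

The 405 nm exposure could undo that if it damaged the chromosome enough to change its overall packing. Full power can cause some lesions, but DNA absorbs very weakly at this wavelength, you have no sensitiser such as Hoechst or BrdU, and six scans are brief. Scattered lesions would loosen chromatin locally, with little effect on whole-chromosome volume hours later.

For cells that divide normally, the straightforward reading holds: the ratio should approximate an undisturbed chromosome's expansion into early G1, within the precision of your segmentation.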